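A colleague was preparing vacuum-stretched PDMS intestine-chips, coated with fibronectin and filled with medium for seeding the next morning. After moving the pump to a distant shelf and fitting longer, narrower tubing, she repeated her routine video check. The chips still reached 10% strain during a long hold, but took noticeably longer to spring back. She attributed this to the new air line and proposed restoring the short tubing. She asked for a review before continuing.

Her reading is reasonable, and she should restore the tubing.

Slow recoil needs a biological interpretation when a chip carries mature epithelium. Such tissue can add enough damping to delay recovery substantially while leaving static stretch apparently unchanged. In that setting, one fits the recovery time and compares it with the same chip after cell removal, using identical pneumatics. Labs have had mixed success with that readout, so anyone adopting it should first check that their own seeded and stripped chips differ.

These chips will not be seeded until tomorrow. They contain no tissue to supply damping, and an adsorbed protein coating is mechanically negligible here. Longer, narrower tubing resists airflow and slows venting, while still allowing the same pressure to be reached during a long hold. That accounts for both observations.

She should refit the original line, look for kinks and film another release at the same pressure. If the old speed returns, she can seed as planned. If it does not, the vent valve and connectors are the next things to inspect.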